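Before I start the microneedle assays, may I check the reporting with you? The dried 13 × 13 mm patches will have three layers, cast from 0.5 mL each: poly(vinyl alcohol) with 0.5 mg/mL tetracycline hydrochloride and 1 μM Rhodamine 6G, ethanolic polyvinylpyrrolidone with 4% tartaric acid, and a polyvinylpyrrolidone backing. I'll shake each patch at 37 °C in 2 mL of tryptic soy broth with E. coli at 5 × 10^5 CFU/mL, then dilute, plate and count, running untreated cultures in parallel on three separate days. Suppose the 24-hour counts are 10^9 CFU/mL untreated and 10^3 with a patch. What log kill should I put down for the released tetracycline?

Each patch carries 250 µg of tetracycline hydrochloride, giving at most 125 µg/mL in the broth. Some may stay in the mould or degrade, but the remainder should far exceed the MIC of susceptible E. coli. Tetracycline mainly stops growth, though, so a large fall in viable counts makes me ask what else dissolves with it.

The two polymers are largely benign, the ethanol leaves on drying, and Rhodamine 6G reaches a negligible 0.25 µM. Tartaric acid stays in the patch. Taking 4% as w/v, you deliver 20 mg into 2 mL, or about 67 mM of a diprotic acid, against roughly 14 mM phosphate plus peptides. I would estimate a pH of roughly 3 to 4, enough to stop E. coli growing and plausibly kill many over 24 hours. Untreated cultures cannot reveal this.

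The arithmetic also matters. Of the six logs between your final counts, 3.3 are growth in the control. The fall from the inoculum is only 2.7 logs.

I wouldn't assign any log kill to tetracycline from this design. Report a 2.7-log reduction from the inoculum for the whole patch, ending 6 logs below untreated, and expect a drug-free patch to reproduce much of that gap. Before starting, dissolve one patch in 2 mL of broth and measure the pH. Then compare complete patches, tetracycline-free patches and matched free tetracycline in medium neutralized or buffered to stay near pH 7.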